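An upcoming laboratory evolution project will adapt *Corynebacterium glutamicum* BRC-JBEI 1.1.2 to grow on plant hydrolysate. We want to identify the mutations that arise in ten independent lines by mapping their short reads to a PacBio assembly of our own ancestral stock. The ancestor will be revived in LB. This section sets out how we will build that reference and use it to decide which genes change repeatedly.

Every mutation call will inherit the reference's faults, as collapsed repeats and gaps can create false variants or conceal real ones. Ancestral DNA must therefore be long, and neither shear-prone bead beating nor a detergent method that may release little is a safe default.

We will use a lysis that supports a single-scaffold assembly of this isolate. It includes Zymolyase, and it succeeds even though the bacterium makes no yeast glucan. Since the enzyme's contribution is unresolved, we will retain all ingredients.

Cells harvested from a saturated 25 ml overnight culture will go into 2 ml of SDS (2% w/v), Triton X-100 (2% v/v), Tween-80 (2% v/v), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml), with Zymolyase 100T (30 units). A 30-minute step at 50°C will precede 3 hours at 37°C with intermittent mixing. The viscous lysate will be phenol-chloroform extracted and its DNA precipitated with isopropanol.

We will polish the assembly with ancestral short reads, map the ten lines to it, and prioritize genes mutated independently in at least two.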